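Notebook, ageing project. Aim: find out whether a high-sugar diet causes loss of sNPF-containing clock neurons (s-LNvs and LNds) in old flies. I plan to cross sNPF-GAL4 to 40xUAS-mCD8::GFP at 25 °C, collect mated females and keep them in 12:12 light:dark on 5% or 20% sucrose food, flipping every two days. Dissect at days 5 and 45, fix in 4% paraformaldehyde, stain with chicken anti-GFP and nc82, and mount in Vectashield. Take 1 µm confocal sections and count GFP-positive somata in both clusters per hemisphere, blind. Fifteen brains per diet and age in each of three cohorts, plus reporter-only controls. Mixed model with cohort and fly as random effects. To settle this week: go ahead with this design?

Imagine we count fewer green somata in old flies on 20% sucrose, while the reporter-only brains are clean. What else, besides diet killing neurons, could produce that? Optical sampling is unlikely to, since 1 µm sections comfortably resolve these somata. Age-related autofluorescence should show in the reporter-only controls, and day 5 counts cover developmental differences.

Diet or age might also silence the driver in a living cell. But even that imagined result takes something for granted: how many green clock neurons does a young fly have? The peptide occupies four s-LNvs and two LNds per hemisphere, yet we have no count for this driver, and nc82 can't tell those cells from labelled neighbours.

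On paper, 40xUAS plus anti-GFP ought to reveal even weak expression. What actually happens can't be worked out from the design and has emerged only from testing the line experimentally. The mushroom bodies stain well, while the s-LNvs and LNds of females almost never do. Few brains underlie that picture, and other sNPF drivers may do better, but we'd probably spend 45 days to compare zero with zero. Neither more brains nor males, which show only occasional cells, would rescue it.

I'd hold the cohorts and first score GFP in about ten young female brains, with the cells identified by PDF and Timeless around ZT20, expecting it to be missing. We then run the diet experiment on those antibody counts of s-LNvs and total LNds, which don't depend on driver activity.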